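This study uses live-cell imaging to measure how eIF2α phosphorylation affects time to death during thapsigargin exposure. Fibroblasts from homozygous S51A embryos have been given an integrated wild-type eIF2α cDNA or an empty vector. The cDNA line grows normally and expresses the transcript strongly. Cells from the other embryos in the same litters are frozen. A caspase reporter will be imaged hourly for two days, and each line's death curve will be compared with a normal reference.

Use heterozygous littermate cells carrying the same cDNA as the reference, and analyze the complemented homozygous line as a possible partial mutant. Normal growth does not establish stress tolerance, because plentiful transcript may add little protein while the mutant protein remains to compete. A weakened reference would make phosphorylation seem less protective than it is. Image both backgrounds, with and without cDNA, for the full two days, since incomplete rescue may only delay death. Count the complemented line as normal only if its induced phosphorylation, CHOP response, caspase activation and survival match the reference.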